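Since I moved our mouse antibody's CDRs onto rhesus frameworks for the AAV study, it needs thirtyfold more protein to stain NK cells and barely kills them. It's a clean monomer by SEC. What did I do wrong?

Probably nothing, beyond hitting the usual problem with a straight CDR graft. Some mouse framework residues support the loops or touch antigen, and replacing them can easily cost thirtyfold in binding while leaving a perfectly folded monomer. The poor killing probably follows from that.

For the AAV study, you may not need a graft at all. I'd go back to the intact mouse variable regions on rhesus IgG1 and the matching light chain constant region. That chimera should recover the parental binding, and such constructs can sustain depletion for months without immunosuppression. Vectored antibodies owe much of their reputation for rejection to heavily mutated HIV antibodies, which can overstate the risk for a mouse antibody close to germline. Use IM AAV9, with LS substitutions to extend half-life and three miR-142 target sites in the 3′ UTR to limit expression in antigen-presenting cells. It may not hold for every antibody, so pilot a few animals. Grafting doesn't guarantee lower immunogenicity, since the foreign CDRs remain, and you'll need to monitor anti-drug antibodies with either format.

Express the chimera alongside both hybrids (grafted heavy with chimeric light, and the reverse). Titrate them and the full graft on rhesus NK cells, with Fc block and the same detection reagent, then read the results this way:

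- If the chimera binds well, the frameworks are responsible, and the hybrids show which chain needs repair.
- If the chimera also looks weak, compete it against labeled mouse parent. Normal competition means your secondary or concentration estimate is misleading you. Poor competition suggests a sequence error or the wrong hybridoma chain, often the fusion partner's aberrant kappa.
- If binding returns but killing doesn't, check that the Fc is an active IgG1 without silencing mutations. Use rhesus effectors and a known depleter as a positive control, since NK fratricide assays can be insensitive.

Return to the graft if rising anti-drug antibodies come with collapsing drug levels and returning NK cells. First check that your CDR boundaries covered both the Kabat and Chothia definitions, especially in H1. Then restore mouse residues where they differ at the usual supporting positions: heavy 27 to 30, 48, 49, 67, 69, 71, 73, 78, 93 and 94, and light 36, 46, 49 and 71, in Kabat numbering. Make one version with all of them restored, then trim back. If that fails, choose a closer rhesus germline.

Before ordering vector, I'd want binding within about threefold of the parent and convincing killing on cells from several macaques.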